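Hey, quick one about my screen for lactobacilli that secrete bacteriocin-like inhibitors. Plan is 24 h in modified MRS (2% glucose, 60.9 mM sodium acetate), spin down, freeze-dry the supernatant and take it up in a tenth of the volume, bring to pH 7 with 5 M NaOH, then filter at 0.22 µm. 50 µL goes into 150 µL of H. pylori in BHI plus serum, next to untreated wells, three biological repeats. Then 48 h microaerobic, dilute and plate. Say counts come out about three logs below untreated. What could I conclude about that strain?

Bringing the pH to 7 deals with acidity, but the lactate stays behind as its sodium salt, so it's worth working out how much reaches the wells. Your 2% glucose is about 110 mM, which a well-grown culture could turn into roughly 100–200 mM lactate. Concentrating tenfold and diluting fourfold leaves you at 2.5 times the original strength, or roughly 250–500 mM lactate, plus up to 150 mM acetate from the medium. Even allowing for drying losses and the NaOH volume, that's several hundred millimolar extra sodium salts on top of BHI.

That is enough to suppress or kill H. pylori through osmotic stress and the organic anions themselves. Your untreated wells get none of it and keep growing for 48 h, so a three-log gap could easily appear without any bacteriocin.

I'd measure the lactate in each supernatant, add the same amount of lactic acid to uninoculated modified MRS, and take that through identical drying, neutralisation and filtration. I'd also desalt the active sample, for example on C18, and test the recovered peptide fraction with and without protease, including an enzyme-only control. Activity that survives desalting and disappears with protease would support a bacteriocin-like inhibitor.

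As it stands, you could conclude only that the concentrated, neutralised supernatant inhibits H. pylori. You couldn't say the strain secretes a specific inhibitor, because the salts alone could account for the whole effect.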